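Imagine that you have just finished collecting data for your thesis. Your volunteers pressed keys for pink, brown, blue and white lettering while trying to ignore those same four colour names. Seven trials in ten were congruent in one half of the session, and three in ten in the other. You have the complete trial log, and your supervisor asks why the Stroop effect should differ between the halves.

First, trace each word back to its last appearance in that person's block, before deleting any trials. Was the response then the one needed now? Code yes as +0.5 and no as −0.5, and add this to your congruency-by-block model.

Why? Words retrieve their latest responses across intervening trials, which previous-trial covariates overlook. The resulting speedup favours congruent trials in the mostly congruent half, and it can account for your entire interaction without control or gradual learning. It has not done so in every laboratory, so compare both models on the same trials and see for yourself.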